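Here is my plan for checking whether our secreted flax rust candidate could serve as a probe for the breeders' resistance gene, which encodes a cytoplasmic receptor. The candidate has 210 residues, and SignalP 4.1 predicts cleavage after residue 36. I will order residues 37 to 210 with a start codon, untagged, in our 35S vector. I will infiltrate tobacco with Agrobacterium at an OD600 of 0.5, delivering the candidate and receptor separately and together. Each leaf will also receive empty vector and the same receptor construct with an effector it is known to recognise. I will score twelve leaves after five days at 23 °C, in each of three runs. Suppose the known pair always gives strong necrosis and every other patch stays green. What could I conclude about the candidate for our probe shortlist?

Strong necrosis with the known pair shows that the receptor works in these leaves, that Agrobacterium delivers it, and that your temperature and timing allow a response. Thirty-six leaves over three runs also leave little room for bad luck. However, a patch stays green both when the receptor ignores a protein and when the right protein was never there. Your positive control uses a different effector construct, so it cannot separate those cases.

Would your construct make what the fungus delivers? Removing the signal peptide is sensible, because it keeps the candidate in the cytoplasm with the receptor, and leaving it untagged avoids masking a recognition surface. The boundary is less secure. Most eukaryotic signal peptides run to about 15 to 30 residues, so 36 is unusually long, and prediction programs are better at detecting a signal peptide than at placing its cleavage site.

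If the fungus actually cuts after residue 22, for example, you would have removed fourteen residues of the mature protein. Those could include part of the surface the receptor binds, a structural cysteine, or a strand needed for folding. The shortened product might be degraded, or it might accumulate and go unrecognised. Either way, a real avirulence protein would give green patches in every run, and you would discard a useful probe. With no way to detect the product, you would have no warning.

I cannot tell whether the prediction is wrong without the sequence, and since most candidates will not match any given receptor, a true negative remains quite likely. Still, your result would establish only that this construct triggers no visible response, so the candidate should stay on the shortlist as unresolved. Before ordering, find where the hydrophobic core of the signal ends, and add a second construct beginning at the earliest plausible cleavage site after it. Also check accumulation by blotting tagged copies, keeping the untagged versions for scoring. If the longer protein accumulates and its patches still stay green, I would drop the candidate with reasonable confidence.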